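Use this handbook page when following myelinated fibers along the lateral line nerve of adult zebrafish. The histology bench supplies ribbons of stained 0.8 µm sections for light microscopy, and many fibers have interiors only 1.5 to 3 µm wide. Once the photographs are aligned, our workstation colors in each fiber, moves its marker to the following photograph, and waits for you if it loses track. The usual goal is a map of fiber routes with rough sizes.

1. Size the fibers on one section using d = 2√(inner area/π), because those under 4 µm cause most interruptions.
2. If such fibers are common, photograph and trace every section. Wider gaps make the marker miss so much more often that a shorter stack needs more repairs. Allow about a third extra at double spacing and almost half extra at triple. Tilt geometry overlooks this because it ignores wandering and misalignment.
3. Capture about ten pixels across each fiber and keep the grayscale. Coarser images need more handwork, and binarized sheaths can leak.
4. Before dropping sections, run the same representative fibers through a short length at full, half and one-third sampling. Compare total interruptions, since the allowances above are unconfirmed in fish.
5. Budget repairs as fibers × images × the stop rate at that spacing, because each spacing has its own rate.
6. Run the series, circling unfillable interiors by hand. Review it for jumps, sudden area changes and traces lying between sheaths, since these may raise no alert.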